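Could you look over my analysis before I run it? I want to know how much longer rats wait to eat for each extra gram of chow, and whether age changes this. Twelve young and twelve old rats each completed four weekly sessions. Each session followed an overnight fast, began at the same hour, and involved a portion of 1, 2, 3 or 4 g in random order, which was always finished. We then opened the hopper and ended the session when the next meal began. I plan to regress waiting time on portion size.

Fit the regression you propose, using `wait ~ portion * age + (1 | rat)`. The portion slope estimates extra minutes per gram, the interaction tests whether that differs with age, and the random intercept accounts for repeated sessions in the same animal.

Meal size becomes a poor predictor when rats feed freely and start meals with earlier food still in the gut. In such records, you would have to estimate fullness by carrying previous meals forward through an emptying model. Your sessions each follow an overnight fast and contain only one measured interval. There is essentially nothing to carry forward, so the portion already represents fullness when the wait begins. An emptying model would hand you back the same four amounts.

Plot the mean wait at each portion to check that a line is reasonable, and add random slopes if they can be estimated. Report both slopes and the predicted waits at a shared portion, with confidence intervals. Describe the findings as applying to fasted rats, since freely fed animals may behave differently.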